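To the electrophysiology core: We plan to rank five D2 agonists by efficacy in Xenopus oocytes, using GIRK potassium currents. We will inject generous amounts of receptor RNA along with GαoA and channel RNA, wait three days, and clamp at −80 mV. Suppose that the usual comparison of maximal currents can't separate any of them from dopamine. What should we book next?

Reply: Your signal lies downstream of an amplifying step and has an upper limit. Once a small input is enough to reach that limit, large differences in input disappear. Sea urchin embryologists meet this when they block β-catenin production slightly late. The brief burst already made still switches on skeleton-forming genes, which then seem not to need it.

Your abundant receptors could likewise let feeble activation open all the available channels, so that partial agonists pass as full. In D2 GαoA BRET, even an agonist reported inactive in cAMP assays can reach dopamine's maximum. Labs differ on this, and in oocytes it is a suspicion to test.

Book a receptor RNA dilution series, with dopamine and the weak agonist aripiprazole. If spare receptors are responsible, expect full-height curves at high expression, with aripiprazole falling behind as you dilute. Rank your compounds where that gap is clear, or use arrestin recruitment in cultured cells. Go up to about 10 µM and match exposure times. If you also want to assess bias, fit the operational model and compare each ligand's transduction coefficient, log(τ/KA), between pathways after subtracting dopamine's.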